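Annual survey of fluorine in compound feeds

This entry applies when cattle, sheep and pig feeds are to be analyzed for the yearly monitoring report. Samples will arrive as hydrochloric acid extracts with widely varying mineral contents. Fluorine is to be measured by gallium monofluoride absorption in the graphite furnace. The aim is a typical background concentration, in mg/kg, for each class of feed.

1. Dilute each extract toward 0.1 mg/L fluoride and record the factor. This also weakens the hydrochloric acid, which at 0.5–1.5 M suppresses the signal by about 10–30% even at the recommended temperature.

2. Preheat gallium and palladium–zirconium modifier to 1100 °C on a zirconium-coated platform, then let it cool. This prepares the platform for the sample.

3. Inject the extract with sodium acetate and more gallium, which supplies the metal for the absorbing molecule. Pyrolyze at 500 °C.

4. **Vaporize at about 1300 °C for every feed class.** This is the key setting. Mineral-rich samples may seem to call for more heat, but the signal climbs only to about 1200 °C and then declines, while interference gets worse at 1600 °C. In simple solutions of 0.1 mg/L fluoride, 200 mg/L calcium has a negligible effect at 1300 °C but lowers recovery by roughly a fifth at 1600 °C. Phosphate at 400 mg/L phosphorus raises results by about 20% at the former and 50% at the latter. Their combined effect in a feed extract isn't established, so never count on them canceling.

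5. Calibrate by standard addition to allow for the sensitivity changes that remain. Measure unspiked and fluoride-spiked portions at equal dilution, plot blank-corrected signal against added concentration, and divide the intercept by the slope.

6. Examine the spectrum around 211.248 nm, because phosphate structure overlaps the line and standard addition cannot remove it. Feed extracts diluted to roughly 50–70 mg/L phosphorus show none at 1300 °C, but show dense structure at 1600 °C. Inspect them whatever their phosphorus level.

7. Multiply the concentration in mg/L by the dilution factor and the extract volume in liters, then divide by the feed mass in kilograms to get the value for the report.

Unless a hotter program is already validated for these feeds, run the whole survey at about 1300 °C.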